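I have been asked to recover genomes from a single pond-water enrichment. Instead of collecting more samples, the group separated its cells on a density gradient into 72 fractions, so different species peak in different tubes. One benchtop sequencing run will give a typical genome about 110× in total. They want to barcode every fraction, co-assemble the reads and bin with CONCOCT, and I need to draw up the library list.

Fractions act as samples here, and each would get about 1.5×. That close to zero, noise and pseudocounts distort CONCOCT's log coverages. I'll start with 12 contrasting fractions at about 9×, each keeping its own coverage column.

If all 72 must stay, I'll fit a multinomial mixture to raw counts, assigning contig i to the genome k maximizing π_k ∏_j a_kj^x_ij (π is its weight, a its proportions across fractions j, and x the counts).

Evidence is mixed, so before ordering I'll simulate both designs at 110× and compare binning precision and recall.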